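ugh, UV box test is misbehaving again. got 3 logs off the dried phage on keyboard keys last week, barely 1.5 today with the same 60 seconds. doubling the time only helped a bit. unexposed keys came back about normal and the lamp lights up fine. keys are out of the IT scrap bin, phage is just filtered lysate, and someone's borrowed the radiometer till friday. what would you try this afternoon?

I'd try diluted lysate on cleaned keys, with glass alongside. My bet is shielding: dried broth, salts and finger grease protect a fraction of the phage, and scrap keys vary in grime and texture. A merely dim lamp should still give roughly twice the log reduction in twice the time.

1. Make the exposure repeatable. Unplug the box and wipe the cold tube with alcohol, then warm it up for five to ten minutes if the box allows. Use one marked position and height, with the spots facing the lamp.

2. Wash some matching, flat keys with detergent, rinse well with distilled water, then wipe with 70% ethanol and dry. Keep some unwashed.

3. Spot neat lysate and a 1:100 dilution onto washed keys, unwashed keys and glass. Dilute in water if your phage tolerates it, otherwise in weak buffer, and use 1:10 if you need it to keep about 10⁶ PFU per spot. Keep your usual volume and expose everything at the same time after drying.

4. Give duplicates 60 seconds, with unexposed controls for each combination. Add 15, 30 and 120 seconds for diluted phage on glass to see the shape of the curve. Spot titrations will keep the plate count manageable.

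When the plaques come up, better killing after dilution points to the lysate, so use diluted or buffer-exchanged stock from now on. If washing helps, it was grime. If only glass works well, phage is probably sheltering in the key texture, so use matched keys from one keyboard.

If even diluted phage on glass dies slowly but steadily, suspect the lamp, since visible glow tells you little about UV-C output. Try a spare tube, or measure at key height on Friday.

If you're testing whether the box works on real keyboards, keep a dirty condition, because 1.5 logs may be the more realistic result.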